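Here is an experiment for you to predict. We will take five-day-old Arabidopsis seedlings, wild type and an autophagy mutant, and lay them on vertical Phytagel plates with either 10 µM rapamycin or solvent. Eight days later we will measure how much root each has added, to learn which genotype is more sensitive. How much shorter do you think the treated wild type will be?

Hardly shorter at all. Rapamycin does slow those roots, but after a day or two the inhibition is gone, and the remaining days swamp the small deficit. The drug probably precipitates, though breakdown or adaptation by the plant could also explain it.

You can see the response without settling the cause. Put a dot behind each root tip at transfer, add another every day, and measure between the dots on a scan. Now divide Tuesday's growth on the drug by Tuesday's growth of the same genotype on solvent. Do that for every day. Don't use running lengths, because they drag the early loss into all the later readings.

For wild type, you will see a number that drops and climbs back towards 1. The mutant needs its own curve. Then ask whether the early drop is big enough, and consistent enough between repeats, to distinguish the two. If it is, show both curves, try comparing the genotypes over the same first day or two, and call any difference an early response.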